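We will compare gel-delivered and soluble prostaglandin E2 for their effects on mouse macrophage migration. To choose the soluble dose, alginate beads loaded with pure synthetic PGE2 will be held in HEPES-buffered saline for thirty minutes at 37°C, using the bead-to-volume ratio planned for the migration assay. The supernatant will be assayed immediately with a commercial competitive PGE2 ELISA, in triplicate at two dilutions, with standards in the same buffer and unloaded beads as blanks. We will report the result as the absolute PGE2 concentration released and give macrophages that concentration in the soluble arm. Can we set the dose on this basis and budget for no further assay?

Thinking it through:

A competitive ELISA reads anything that reduces tracer binding as PGE2, so I would start with what else might be in that supernatant. Related prostanoids can cross-react, but you are loading pure synthetic compound and there are no cells to make others. Leached alginate or calcium could disturb binding, but the unloaded beads should expose that. Standards in the same buffer cover the saline itself, and agreement between two dilutions gives a further check on interference.

Degradation could either hide released PGE2 or leave products that the antibody recognizes despite their altered activity. PGE2 does dehydrate in water, particularly at strongly acidic or alkaline pH, but thirty minutes near neutrality followed by immediate assay should cause little loss. There is no serum protein to bind it or enzyme to metabolize it. A very concentrated sample could fall off the standard curve, but that would be obvious and would only require further dilution.

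Next is whether the number answers your question. Compound remaining inside the beads will go unmeasured, which is appropriate because you want the amount released, and you have matched the bead-to-volume ratio. The beads may keep releasing during migration and produce local gradients that a soluble dose does not. Those differences are part of the delivery comparison, though, and another analytical method on the same supernatant would not remove them. Just describe the dose as matched to the concentration released into buffer at thirty minutes.

I see no good reason to expect a substantial bias in this clean system. Provided the blanks are negligible and both dilutions agree within the working range, you can set the soluble dose from the ELISA and budget for no further assay.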